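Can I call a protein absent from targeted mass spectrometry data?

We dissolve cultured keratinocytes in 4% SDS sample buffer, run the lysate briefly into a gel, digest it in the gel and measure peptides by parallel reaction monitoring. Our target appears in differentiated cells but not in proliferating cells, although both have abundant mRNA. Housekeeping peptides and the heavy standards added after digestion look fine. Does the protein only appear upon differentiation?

You can't conclude that yet. The instrument sees only protein that was solubilized and entered the gel, and 4% SDS does not guarantee complete recovery. Your heavy standards check the steps after digestion, while housekeeping peptides report on other proteins. Neither would expose an extraction loss that pushed a scarce target below detection.

Divide washed cells from each state into equal pellets. Lyse half in your present buffer and half in the same formulation with 300 mM NaCl, which takes 0.6 mL of 5 M stock in place of water per 10 mL. Sonicate and heat them alike, then process equal cell equivalents. Cut out the full protein-containing region, since salt can alter lane shape, and wash the pieces as usual. Compare light-to-heavy ratios after correcting for loading.

If salt repeatedly increases the target signal, use it for both states and confirm that the signal falls on knockdown. Differentiation may turn out to raise an existing low level. If salt has no effect, retain your protocol and report nondetection under those conditions. This approach rests on qualitative blotting of a single protein, so its value for yours needs this check.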